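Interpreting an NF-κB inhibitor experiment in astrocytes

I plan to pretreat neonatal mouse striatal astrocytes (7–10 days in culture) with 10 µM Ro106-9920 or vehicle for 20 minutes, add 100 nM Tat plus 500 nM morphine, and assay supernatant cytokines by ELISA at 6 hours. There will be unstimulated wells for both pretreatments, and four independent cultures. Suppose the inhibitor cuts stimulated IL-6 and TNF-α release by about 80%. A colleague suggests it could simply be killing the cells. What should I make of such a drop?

Your colleague's idea is reasonable, since dead astrocytes make no cytokine, but consider how much death it requires. To explain an 80% drop by itself, the drug would have to kill or disable roughly four fifths of the secreting cells, early enough to prevent most of the six hours' output. Losing 10–20% would barely alter the interpretation. Ten micromolar is an ordinary working concentration, only a few times that needed to inhibit IκBα ubiquitination, and the exposure is short. Destruction on that scale is unlikely and would be obvious as rounding and detachment.

A subtler possibility is that blocking NF-κB removes survival signals, so cells die only when Tat and morphine are also present. Your unstimulated wells would miss that. However, primary astrocytes are fairly resistant to such death, and it would probably develop too late to erase most of the secretion. Meanwhile, both IL-6 and TNF-α depend strongly on NF-κB for transcription, so inhibition readily explains an effect this large.

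I would read the drop as suppressed production by living cells, supporting the conclusion that most of the stimulated release requires NF-κB signalling. Keep the design. A live/dead stain at six hours, including the inhibitor-plus-stimulus wells, would answer your colleague cheaply, and I expect it to show little loss.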